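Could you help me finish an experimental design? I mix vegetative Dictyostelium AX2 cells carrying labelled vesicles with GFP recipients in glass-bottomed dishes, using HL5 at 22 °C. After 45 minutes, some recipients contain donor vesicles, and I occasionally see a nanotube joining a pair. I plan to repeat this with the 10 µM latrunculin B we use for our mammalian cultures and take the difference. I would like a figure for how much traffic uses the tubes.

What stands out is latrunculin B on Dictyostelium. At that dose, expect something like 25 times more tubes, possibly reinforced by microtubules, even though the cells round up. Your difference could come out too small or below zero. Switching to 5 µM latrunculin A won't help, as tubes form there too.

Make 50 µM cytochalasin D your baseline. Prepare four dishes containing vehicle, cytochalasin D, your latrunculin B dose, or both drugs. With 20 mM cytochalasin and 10 mM latrunculin stocks, bring each to 0.35% DMSO. Keep your 45-minute incubation, then image unfixed cells with the drugs still on. Use 0.2–0.5 µm z-steps over at least ten fields per dish, on three separate days. Check connections above the glass in brightfield, since actin labels turn patchy.

This guidance rests on little evidence, so let your dishes confirm it. Latrunculin alone should prove that you can see tubes, while both cytochalasin dishes should be essentially clear.

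Then subtract the cytochalasin D transfer value from the vehicle value. Label it cytochalasin-sensitive transfer, as the drug may also reduce engulfment and crawling, and film vesicles crossing before crediting the tubes.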